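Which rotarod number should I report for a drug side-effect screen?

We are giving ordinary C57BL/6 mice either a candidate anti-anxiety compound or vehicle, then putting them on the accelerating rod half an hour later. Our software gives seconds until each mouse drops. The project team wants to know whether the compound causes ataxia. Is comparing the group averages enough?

Best answer: Not if your mice sometimes cling and spin with the rod. A relaxed mouse might step normally yet let go sooner, which your software cannot distinguish from ataxia. Stopping at the first spin could miss that side effect.

Film each run through to the drop or time limit, recording that time, the first complete spin and the spin count. Compare treatments on time before the first spin (the whole run if none) and time after it. Losses before it fit ataxia. Losses only afterward, with fewer spins, suggest grip or motivation, so follow up with strength testing.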